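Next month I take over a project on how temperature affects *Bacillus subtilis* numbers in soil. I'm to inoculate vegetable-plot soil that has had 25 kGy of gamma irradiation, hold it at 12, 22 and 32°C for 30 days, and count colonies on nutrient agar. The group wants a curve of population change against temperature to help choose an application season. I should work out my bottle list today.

The list needs uninoculated bottles at all three temperatures. Irradiated soil isn't necessarily sterile, and nutrient agar grows plenty besides *B. subtilis*. I don't know whether other organisms would contribute more at one temperature than another, so a single control on the bench won't protect the curve.

I'll rewet these bottles to match the inoculated ones and plate from them on nutrient agar at setup, day 15 and day 30, saving the plates for seven days at minimum. With no growth, I'll accept the ordinary counts and write down the detection limit.

With growth, I'll autoclave and run the controls afresh. Each final vessel, a loosely capped 500 mL glass bottle holding 40 g of soil by dry weight, gets one cycle of 20 minutes at 123°C and 17 psig in the few days before inoculation. All temperature groups get the same treatment. A selective agar on which the controls produce nothing would also do.

I'll draw the curve from counts backed by blank controls at every temperature.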